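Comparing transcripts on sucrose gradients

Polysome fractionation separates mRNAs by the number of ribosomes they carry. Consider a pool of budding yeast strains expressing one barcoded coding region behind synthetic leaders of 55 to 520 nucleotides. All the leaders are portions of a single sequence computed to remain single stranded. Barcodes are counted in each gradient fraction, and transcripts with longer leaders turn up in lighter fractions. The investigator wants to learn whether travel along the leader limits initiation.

A gradient reports ribosome loading without revealing why it is low. Sequences chosen to avoid pairing have skewed composition and can be rich in short cytosine-rich motifs that repress initiation. Their expected number is approximately the leader length multiplied by the frequencies of each base in the motif. For three bases with frequencies of 0.2, 0.4 and 0.4, that means about two copies in the shortest leader and seventeen in the longest. Motif dose can thus pass for distance.

To separate them, design the unpaired leaders with known repressive motifs and upstream start codons prohibited, even across junctions. Keep about 45 cap-proximal nucleotides identical to protect recruitment, preserve the start codon context, and lengthen only the region between. Both the motifs and the cap end need controlling, because their separate contributions are unresolved. Recheck pairing within each complete mRNA, confirm transcript starts, and repeat the fractionation.

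Translation may roughly halve over this span, although that guide comes from a single yeast reporter. If loading still drops sharply, replace suspect segments at unchanged length before blaming scanning.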